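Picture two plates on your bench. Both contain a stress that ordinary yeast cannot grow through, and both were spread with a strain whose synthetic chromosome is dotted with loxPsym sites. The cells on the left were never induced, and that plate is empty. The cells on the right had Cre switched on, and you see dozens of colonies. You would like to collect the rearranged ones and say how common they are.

Select for a heritable mark of Cre activity on the same plate as the stress, and then genotype what grows. The mark can be a cassette between opposed wild-type loxP sites that expresses URA3 until Cre inverts it, and LEU2 afterward. Leave out leucine, set the stress just high enough to stop the parent, and a colony must pass both tests.

Why bother, when the left plate is empty? Because that plate sampled a different culture. In the induced one, recombination killed or slowed many cells and handed an advantage to those that escaped. With stress selection alone, perhaps only a third of your colonies are rearranged. Hold that number loosely, since the evidence is limited, and we do not know why the others grow only after induction.

So measure it, with or without the cassette. Take random colonies and run PCR across loxPsym sites. The fraction showing changes is p. Sequence some of the rest, and the fraction of those with rearrangements is q. Your estimate is p + (1 − p)q, reported with counts and uncertainty. Until you have examined its DNA, a colony is a candidate.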